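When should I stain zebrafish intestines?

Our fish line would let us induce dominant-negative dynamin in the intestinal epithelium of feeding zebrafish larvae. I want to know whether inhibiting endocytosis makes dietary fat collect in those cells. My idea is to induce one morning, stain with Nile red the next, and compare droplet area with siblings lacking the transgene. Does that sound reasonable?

Best answer: Most people would start with that next-day stain, but it could hide an early effect. In second instar Drosophila, dominant-negative dynamin in absorptive gut cells fills most of the posterior midgut with droplets by 6 hours, and they are almost gone by 24. That doesn't establish what fish do, but a similar reversal would give you a false negative.

First stain at 0, 6 and 24 hours, with identically induced and fed nontransgenic siblings. Run the main comparison when loading clearly exceeds theirs, choosing the early time if it later fades.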